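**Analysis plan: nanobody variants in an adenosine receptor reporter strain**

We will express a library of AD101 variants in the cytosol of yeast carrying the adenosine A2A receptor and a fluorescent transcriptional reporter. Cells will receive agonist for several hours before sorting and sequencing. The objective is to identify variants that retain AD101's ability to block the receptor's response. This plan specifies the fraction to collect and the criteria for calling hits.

**Rationale.** Selecting dim cells can miss active-state binders when they enhance signaling, as cytosolic nanobodies do with a mutant angiotensin receptor in agonist-secreting yeast. This study, however, seeks A2A blockers that behave like AD101, which abolishes the agonist response. The desired variants will be dim regardless of what causes angiotensin receptor enhancement. Conventional selection for low fluorescence is appropriate.

**Selection.** We will set the dim gate using stimulated cells expressing AD101 or an irrelevant nanobody, with unstimulated cells marking baseline. We will sequence the input and collected populations and rank variants by their frequency in the dim fraction divided by their input frequency.

**Exclusions.** Cells that have lost the receptor or reporter also appear dim. We will therefore move candidate plasmids into fresh reporter yeast and discard candidates whose effect does not transfer.

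**Hit criteria.** We will measure density-corrected output for each remaining clone with and without agonist. Variants that reproducibly suppress the A2A response, spare an unrelated receptor and raise A2A's agonist affinity will advance as AD101-like blockers.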